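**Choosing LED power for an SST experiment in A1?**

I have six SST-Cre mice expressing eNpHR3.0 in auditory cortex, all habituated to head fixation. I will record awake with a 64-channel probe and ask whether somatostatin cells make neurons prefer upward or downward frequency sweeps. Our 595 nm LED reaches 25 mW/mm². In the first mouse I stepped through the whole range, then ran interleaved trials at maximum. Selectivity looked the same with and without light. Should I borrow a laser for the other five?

**Best answer**

Hold off on the laser. Awake cortex needs inhibition to stabilize recurrent excitation, and removing too much can abolish sound responses and leave activity irreversibly bursty. Somatostatin cells seem to sharpen selectivity by restraining ongoing recurrent activity. If your power series disrupted that activity, silencing them afterward might do little. Interleaving would not help, since both trial types inherit the change. Without an earlier baseline, your first mouse is unresolved.

For the others, do this:

1. Before any light, record spontaneous firing and reference sound responses. Look for sustained activity. Quiet stretches broken by bursts can also follow bleeding, drilling heat, or repeated penetrations.
2. Give brief pulses in silence, starting dim. **Stop at the first intensity that clearly raises spontaneous firing, and keep it.** This matters most. Around 1–3 mW/mm² at the surface may suffice, but titrate every mouse.
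3. Calculate 100 × (on − off)/off for spontaneous population firing. An increase of 25–100% is a workable range.
4. Interleave trials, with light from 500 ms before the sound to 300 ms after it ends. Include sweeps of about 5–40 octaves/s.
5. Subtract each condition's own 200 ms presound baseline and set negative responses to zero. Compare |U − D|/(U + D), where U and D are the upward and downward responses.
6. Compare light-off rate, burstiness, and evoked responses before calibration, after it, and at the end. A lasting shift makes a null uninformative about normal function.

Expect a partial drop, mainly through larger responses to the non-preferred direction. Even in healthy cortex, a null with partial suppression cannot exclude a role.

The lasting change is one lab's unquantified observation, with no known threshold, and its masking of tuning effects is an inference. Labs get different results with bright light, and brightness does not equal silencing strength, so let step 6 tell you about your own preparation.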